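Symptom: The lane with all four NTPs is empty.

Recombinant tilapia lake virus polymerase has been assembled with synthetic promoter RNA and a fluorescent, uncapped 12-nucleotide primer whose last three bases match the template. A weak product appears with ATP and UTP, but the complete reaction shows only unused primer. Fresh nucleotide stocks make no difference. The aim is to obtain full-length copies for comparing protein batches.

Redesign the primer so that only two bases match, with its 3′ end opposite template base 2. This enzyme holds base 2 in the incoming nucleotide site (+1) and keeps base 3 in a separate pocket, so extra complementarity does not buy stability. CTP pairs with base 2 and probably outcompetes the badly seated three-match primer.

Verify the fix, because support for it is qualitative and competition is inferred. Run both primers with ATP and UTP, then with CTP added, then with all four. Expect the new primer's product to lengthen where the old one's disappears.

If both fail, test the batch with a dinucleotide complementary to the first two template bases. Use a labelled NTP for the no-primer control, but do not discard protein over a blank result, since this polymerase can be active without detectable unprimed synthesis.

Finally, check the register by withholding an NTP. Length equals primer length plus last position copied minus overlap, giving n + 10 for a two-match 12-mer stalled after position n. Misincorporation can add bands about two nucleotides longer.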